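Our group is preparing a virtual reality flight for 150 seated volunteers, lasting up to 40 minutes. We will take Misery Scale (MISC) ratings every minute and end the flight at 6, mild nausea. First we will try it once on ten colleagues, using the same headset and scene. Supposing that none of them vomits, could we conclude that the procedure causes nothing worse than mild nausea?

Your conclusion would rest on a cutoff placed a few categories below the bad outcome. Categories of severity have no fixed duration, so a cutoff can work for most people while a minority cross all the remaining ones before anyone reacts. A small pilot can easily miss that minority. Your ten colleagues might therefore make the gap from 6 to vomiting, at 10, look protective when it isn't. Zero cases among n people still allows a risk of about 3/n, or 30% here.

Under sustained fore-and-aft physical motion, mild nausea is not a reliable advance warning. Perhaps a quarter of repeatedly exposed people retch or vomit within 30 seconds of it, some after seeming to level off. That estimate is rough and the cause is unknown, so for a headset it is only grounds for suspicion.

To check, have volunteers announce each change as it happens, and keep recording after the display goes off. Count retching and vomiting per person and per session, noting how soon each follows a 6. Even 60 people without a case would leave a possible risk of about 5%. Meanwhile, either stop at the first rating of 5 or higher, an untested precaution, or keep 6 and prepare both your volunteers and the room for vomiting.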